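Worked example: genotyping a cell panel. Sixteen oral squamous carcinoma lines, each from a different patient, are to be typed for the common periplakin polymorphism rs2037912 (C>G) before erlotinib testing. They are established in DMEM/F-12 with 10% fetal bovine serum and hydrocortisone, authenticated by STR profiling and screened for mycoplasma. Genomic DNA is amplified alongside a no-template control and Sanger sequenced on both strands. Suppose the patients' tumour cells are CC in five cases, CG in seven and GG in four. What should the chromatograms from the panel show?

I first ask what Sanger genotyping normally assumes. It works most neatly on normal diploid DNA from one person, where a heterozygote supplies equal amounts of two alleles. STR authentication supports the single-donor assumption here, but carcinoma lines are often aneuploid, so I can't assume equal copy numbers.

Would that change the calls? A 2:1 or 3:1 imbalance leaves the minor allele at about 33% or 25%, above the rough Sanger detection limit of 15–20%. Losing a call would take extreme imbalance or complete loss of one allele. The stated genotypes are already those of the tumour cells, so that loss would have to emerge during culture at this particular locus. It could happen in an occasional line, but I wouldn't expect it to reshape the panel.

Could the variant itself have arisen in culture? That would require one specific substitution at one base, followed by that clone taking over. Point mutation rates are very roughly one in a billion per base per division, and nothing in this medium should favour the change. For a common inherited polymorphism, carriage from the patient is overwhelmingly more likely.

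I therefore expect the chromatograms to match the tumours: five lines with a single C peak, seven with overlapping C and G peaks, possibly unequal in height, and four with a single G peak. The opposite strand should show the complementary bases, and the no-template control should give no product.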